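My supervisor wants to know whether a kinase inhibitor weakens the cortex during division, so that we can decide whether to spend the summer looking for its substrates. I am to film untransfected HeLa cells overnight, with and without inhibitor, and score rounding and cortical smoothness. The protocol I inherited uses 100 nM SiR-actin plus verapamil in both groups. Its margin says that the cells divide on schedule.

Both groups would spend all night in SiR-actin and verapamil, which can make HeLa cells bleb within an hour. Even alone, 100 nM of this filament-stabilising probe can give blebs and aggregates in six hours. Staining both groups equally does not rescue me, because a disturbed cortex could mask or exaggerate the inhibitor's effect. Nor does punctual division, since shape can be distorted without much delay. We could spend the summer chasing an interaction with the dye.

I will switch to SiR-XActin, which binds far more weakly and labels evenly. I will start at 1 µM, leave out verapamil, incubate for two hours at 37°C and film without washing. The inhibitor medium must contain the probe too, or the signal will fade.

Since the evidence is the developers' own, I will first run a full-length pilot against solvent-only cells, comparing shapes in transmitted light and trying 0.5 µM as well. Brief polar blebs in anaphase are normal, but blebbing throughout rounding would worry me. Once the baseline is sound, I can test the inhibitor.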